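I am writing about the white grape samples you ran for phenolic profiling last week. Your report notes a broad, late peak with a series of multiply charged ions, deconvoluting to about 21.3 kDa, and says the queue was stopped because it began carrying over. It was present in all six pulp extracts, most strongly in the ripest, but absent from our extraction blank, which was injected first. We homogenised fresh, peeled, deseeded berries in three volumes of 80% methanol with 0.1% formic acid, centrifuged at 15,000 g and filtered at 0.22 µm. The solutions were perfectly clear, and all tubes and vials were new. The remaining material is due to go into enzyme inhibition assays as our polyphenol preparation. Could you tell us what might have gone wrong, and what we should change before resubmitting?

The peak is most likely a grape thaumatin-like protein. These are about 21 kDa, accumulate in pulp during ripening and are unusually stable. Water from the berries diluted your methanol to roughly 60%, where some protein can stay dissolved under acidic conditions and pass through the filter. Your clean blank also points to the fruit, and a tryptic digest with MS/MS would confirm the identity.

Your existing extracts should be recoverable:

- Evaporate the methanol below 35 °C, load onto conditioned C18 cartridges, wash with acidified water, dry and elute with ethyl acetate. This recovers most small phenolics and leaves protein behind, although larger tannins and polar conjugates recover poorly.
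- For broader coverage, try a rinsed, methanol-compatible 3 kDa centrifugal filter and keep the filtrate, allowing for some tannin loss.
- For fresh extractions, freeze-dry the pulp and use neat methanol without acid, then chill overnight at −20 °C and centrifuge.

Try the ripest sample first, with a phenolic standard spike to check recovery. Compare it before and after cleanup by reducing SDS-PAGE, looking for loss of the band at around 21 to 25 kDa or somewhat higher, as these proteins can run above their true mass. Then send us that sample and a processed blank ahead of the rest.

Please clean up the assay material too, because the protein can bind polyphenols and may itself inhibit your enzyme, which would be wrongly credited to the polyphenols. To see whether it matters here, assay one extract before and after cleanup at matched phenolic concentrations, with solvent blanks.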